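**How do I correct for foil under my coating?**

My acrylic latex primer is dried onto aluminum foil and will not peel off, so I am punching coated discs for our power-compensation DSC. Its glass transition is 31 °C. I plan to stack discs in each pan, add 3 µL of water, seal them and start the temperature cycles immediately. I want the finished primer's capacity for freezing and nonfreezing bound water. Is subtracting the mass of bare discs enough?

That gives the right polymer mass, but your timing matters more. Put the weighed discs in a beaker of deionized water for a week first. Starting right after dosing risks losing the freezing bound peak altogether and underestimating binding by as much as half, despite the cycles. Water needs time to enter, and your foil blocks one face.

A week is not validated for supported coatings, so monitor spare discs daily and report the immersion time if they keep gaining. Soak bare foil too, to check for corrosion.

Load the wet discs hermetically, counting their weight increase as total water. After heating, cooling and reheating across −60 to 60 °C at 5 °C/min, evaluate one more cooling. Convert the exotherms near −20 °C (free) and −45 °C (freezing bound) using mass = heat/crystallization enthalpy, and cite the enthalpy used.

Everything except free water is bound, and everything missing from both peaks is nonfreezing. Divide by your foil-corrected dry mass. If no cold exotherm appears, give the discs longer in the beaker before concluding anything.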